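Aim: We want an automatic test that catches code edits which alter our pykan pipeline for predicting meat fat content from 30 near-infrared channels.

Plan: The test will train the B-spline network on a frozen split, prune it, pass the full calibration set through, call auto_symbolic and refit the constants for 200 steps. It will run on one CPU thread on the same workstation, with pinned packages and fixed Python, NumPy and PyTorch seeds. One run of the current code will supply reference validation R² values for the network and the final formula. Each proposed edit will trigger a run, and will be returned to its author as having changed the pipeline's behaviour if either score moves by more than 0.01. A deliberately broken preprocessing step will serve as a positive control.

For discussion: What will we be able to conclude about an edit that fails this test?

A failure can be blamed on an edit only if unchanged code would have passed, and one reference run does not tell us that. Our broken preprocessing step shows that the test can fail, but nothing yet shows that it reliably passes.

We have removed most familiar sources of variation. The frozen split fixes the samples, the seeds fix initialization, and one thread on one workstation with pinned packages excludes GPU effects, thread scheduling and version drift. For many networks, that would be enough.

However, pykan obtains spline coefficients through least-squares solves when it initializes and updates its grids. Seeds do not govern the numerical behaviour of those solves, and PyTorch's default CPU solver, which uses pivoting, can return different answers on repeated calls. The risk is greatest when the problem is nearly rank deficient, as it can be when some spline intervals contain few samples. Our strongly correlated infrared channels add to the difficulty, because many different networks can fit almost equally well, allowing tiny differences to grow during training.

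The later steps can then magnify them. Pruning applies a threshold, and auto_symbolic chooses among functions whose fits may be nearly tied. A small shift can remove an edge or swap a function, and 200 steps of refitting constants cannot undo that choice. Passing the full calibration set through ensures that the symbolic fits use the right activations, but does not stabilize a near tie. We should therefore expect the formula's R² to be more fragile than the network's. It could plausibly move by more than 0.01 with no edit at all, although we cannot say how often.

As planned, then, a failure would tell us that two runs differed, without establishing that the edit was responsible. Before returning anyone's work, we should run the unchanged code about twenty times in fresh processes and compare both scores and the selected formulas. If they are identical, we can be fairly sure that a failing edit changed the computation, though perhaps only its rounding. If they vary, we should hold off enforcing the test until we have removed the cause, looking first at the least-squares solver.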